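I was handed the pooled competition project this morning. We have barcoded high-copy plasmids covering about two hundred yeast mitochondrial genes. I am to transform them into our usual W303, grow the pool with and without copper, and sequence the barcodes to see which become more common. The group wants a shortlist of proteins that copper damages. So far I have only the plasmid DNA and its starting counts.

A barcode rises only if extra protein improves growth, so my host matters more than sequencing depth. W303 has working Hap1, and extra ferredoxin gives it no detectable copper protection, possibly because it has capacity to spare. I will build the pool in BY4741, whose mild Hap1 defect lets that protection show. I won't delete antioxidant genes, which can erase or reverse the benefit. The evidence covers one protein and one metal, so I will first compete ferredoxin against empty vector in both strains. If W303 is mandatory, I will test weakened alleles for copper sensitivity instead.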